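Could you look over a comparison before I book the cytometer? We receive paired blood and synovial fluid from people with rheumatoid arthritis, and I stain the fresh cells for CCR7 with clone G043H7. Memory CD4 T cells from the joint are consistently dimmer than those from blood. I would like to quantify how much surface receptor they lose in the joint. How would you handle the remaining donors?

First find out whether your antibody sees occupied receptor. Joint fluid may be rich in CCL19, which can hide mouse CCR7 from clone 4B12 without removing it. Even that finding varies between labs, and your human clone needs its own test.

Load blood cells with CCL19 on ice and stain them cold. If the signal holds, you can skip stripping. If it drops, pilot about 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Use the shortest treatment that restores staining while preserving viability, lineage markers and CCR7 on unloaded cells.

Then divide every chilled blood and joint sample between acid and mock washes. Neutralize at once with excess cold buffered medium, wash twice and stain identically, including viability dye and fluorescence-minus-one controls. In matched memory subsets, 1 − S(mock)/S(acid) approximates the hidden fraction, where S is background-subtracted median fluorescence.

Joint cells catching up with washed blood cells suggests masking, whereas fading blood cells suggest damage. Follow up a persistent difference with permeabilized staining and mRNA.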